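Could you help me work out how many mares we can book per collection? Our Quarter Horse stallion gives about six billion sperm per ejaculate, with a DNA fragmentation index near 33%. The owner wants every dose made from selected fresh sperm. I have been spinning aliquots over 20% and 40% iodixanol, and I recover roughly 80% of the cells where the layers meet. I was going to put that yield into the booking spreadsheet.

Hold the bookings, because that yield includes dead and fragmented sperm, which also float on 40%. Separating them takes about 30% (1.163 g/ml).

Mix extended semen 1:1 with 60% iodixanol and sandwich it between 40% below and 20% above. Spin at 1,000 × g for 20 minutes, discard the surface band, and count the 20%/30% interface, confirming that fragmentation has dropped. Budget from that count. You may keep only a fifth, which could require low-dose deep intrauterine insemination. Book cautiously, since whole-ejaculate processing and pregnancy rates are untested.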